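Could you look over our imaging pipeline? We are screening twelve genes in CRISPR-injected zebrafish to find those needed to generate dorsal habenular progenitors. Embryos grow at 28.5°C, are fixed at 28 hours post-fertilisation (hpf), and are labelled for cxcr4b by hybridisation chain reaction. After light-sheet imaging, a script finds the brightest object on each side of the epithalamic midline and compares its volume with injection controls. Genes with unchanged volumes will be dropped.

As written, the screen could discard the very genes you want. Your script will mainly measure pineal projection neurons, which also express cxcr4b and can remain when habenular progenitors never appear. Better optics cannot fix this, because the habenulae at 28 hpf have only a few expressing cells on the left, if any.

1. Move fixation to roughly 36 hpf, matching injected embryos to controls by stage. This timing rests on limited evidence, so first verify that practically all your controls have habenular signal.
2. Add HuC/D and nuclear channels. Mask the pineal by its anatomy, since HuC/D also labels habenular neurons.
3. Measure cxcr4b volume outside that mask, keeping the left and right habenulae separate. Use retinal signal to verify labelling.
4. Keep some embryos until 48 hpf for brn3a, masking out the tectum.

Prioritise genes whose disruption removes both habenular signals. Normal cxcr4b followed by weak brn3a points to a later requirement. Hits will need additional stages and cell death assays before you call them specification genes.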